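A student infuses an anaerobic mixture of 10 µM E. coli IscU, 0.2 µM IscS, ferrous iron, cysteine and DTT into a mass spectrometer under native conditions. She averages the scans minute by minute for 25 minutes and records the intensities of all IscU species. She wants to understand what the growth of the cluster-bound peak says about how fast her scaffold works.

Let f be the cluster-bound intensity divided by the total IscU intensity. If the species respond similarly in the instrument, the initial assembly rate is v = [IscU] × df/dt, using the total IscU concentration.

Those clusters form in the syringe, so v belongs to the solution being sprayed. Write v = r × v₀, where v₀ is the rate in a reference buffer and r is the fraction retained. The spectra supply only the product, so they cannot distinguish a slow scaffold from an inhibitory medium. Two requirements follow.

First, r must be reasonably large. Ammonium acetate, the customary spray buffer, inhibits IscS-driven assembly. She should therefore use 200 mM ammonium formate, pH 8.0, which is volatile and supports the reaction.

Second, r needs an independent measurement, because it remains below one in formate. She should follow matched anaerobic reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, and calculate ε = A/([IscU] × path length). Then r ≈ (initial slope of ε in formate)/(initial slope of ε in Tris/NaCl).

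Once f tracks the optical formate curve, she can compare rates within formate. They are not physiological values.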